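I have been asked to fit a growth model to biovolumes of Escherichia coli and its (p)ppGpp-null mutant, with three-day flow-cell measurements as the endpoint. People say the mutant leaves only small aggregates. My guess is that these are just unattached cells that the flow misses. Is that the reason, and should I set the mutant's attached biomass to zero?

The aggregates are real, and reportedly look unattached, but my explanation hasn't been demonstrated. They could also be fragile biofilm. Entering zero would build a guess into the model, as would calling everything attached.

On day three I'll film marked fields of both strains for drift and take stacks at growth flow. I'll repeat the stacks after an identical, much stronger flush that spares the parent's structures. Even disappearance won't prove there was no biofilm. If the mutant-to-parent ratio holds, I'll fit the unflushed data. If it falls, I'll fit each endpoint separately and report both.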